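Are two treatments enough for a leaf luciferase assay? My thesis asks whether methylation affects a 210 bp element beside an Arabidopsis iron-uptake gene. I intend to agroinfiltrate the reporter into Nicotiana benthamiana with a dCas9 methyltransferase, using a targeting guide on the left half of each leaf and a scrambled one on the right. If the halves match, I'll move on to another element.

Matching halves wouldn't justify moving on. In benthamiana, a reporter can look untouched by a targeted methyltransferase yet fade markedly once you demethylate it. The evidence covers just one methylation-activated Arabidopsis element, so assume you don't know how methylated yours becomes after delivery.

Add dCas9-TET1cd patches to the same run. Try three guides individually, at the middle and both ends, because the wrong guide can hide a response. Put catalytically dead TET1cd on each opposite half, and keep a scrambled control. If only the targeted, active enzyme changes the glow, keep working on this element.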